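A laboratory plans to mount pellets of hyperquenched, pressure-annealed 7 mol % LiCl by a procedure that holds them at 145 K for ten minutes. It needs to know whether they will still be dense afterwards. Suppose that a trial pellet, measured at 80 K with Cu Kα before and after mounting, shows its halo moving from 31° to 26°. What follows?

Only initial and final states are being compared, and such comparisons can confuse processes that finish alike. At this salt content, a shift resembling water's polyamorphic transition can arise from simple relaxation, probably because the glass softens at nearly the same temperature. Reports conflict, so a claim about mechanism would need a check for two distinct glass transitions, supported by diffraction during warming.

The confusion does harm, however, only when the conclusion depends on the route. This laboratory asks whether the dense structure survives, and by either route it has been lost. The two patterns are sufficient. Record that mounting at 145 K undoes the densification, reject that procedure, and mount the remaining pellets under liquid nitrogen.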